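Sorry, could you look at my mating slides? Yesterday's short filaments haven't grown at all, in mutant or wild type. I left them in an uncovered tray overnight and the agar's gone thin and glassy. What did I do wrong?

The slides almost certainly dried out. Thin, glassy agar has lost most of its water, which easily happens overnight in an open tray and explains why the wild type stopped too. Set up new ones, since rewetted pads won't give a trustworthy comparison.

1. Make a humid chamber from a lidded box or Petri dish lined with paper towel soaked in sterile water.
2. Prepare fresh pads of your usual mating medium, about 2 to 3 mm thick, so they have some water in reserve.
3. Inoculate from fresh cultures and cover as soon as the spots have soaked in. Rest the slides on glass rods or toothpicks so that water can't wick onto the agar.
4. Incubate mutant and wild type together at your usual temperature, away from fans and warm lamps. Keep the lid on but unsealed, as poor air exchange inhibits mating in some fungi.
5. Check the paper daily and keep microscope sessions to a few minutes. A spare slide left undisturbed is useful insurance.

By the next day, the pads should still be plump, and filaments should lengthen once they appear. If the wild type stalls even on moist agar, try fresh medium and freshly revived strains. Spotting the same crosses on an ordinary mating plate now gives you a backup from which to cut blocks for viewing.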